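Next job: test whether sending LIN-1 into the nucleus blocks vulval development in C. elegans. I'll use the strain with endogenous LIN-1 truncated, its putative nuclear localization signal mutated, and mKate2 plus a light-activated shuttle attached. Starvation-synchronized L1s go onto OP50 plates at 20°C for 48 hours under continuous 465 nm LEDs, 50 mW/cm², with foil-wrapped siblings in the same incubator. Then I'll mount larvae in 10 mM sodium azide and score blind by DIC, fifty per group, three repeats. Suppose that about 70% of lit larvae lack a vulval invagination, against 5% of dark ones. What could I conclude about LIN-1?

The foil-wrapped siblings differ in both LIN-1 activation and light exposure, so could the light alone do this? At 50 mW/cm² for 48 hours, the dose is roughly 8,600 J/cm², delivered at about half the irradiance of full sunlight and all in the blue. That is enough to expect oxidative stress, slowed growth or arrest, and possibly plate heating.

Delay alone would mimic my phenotype. The invagination appears around the L3-to-L4 transition, so larvae held in L3 or earlier will lack one even with normal vulval induction. Blind scoring and repeats cannot distinguish that.

I should illuminate a matched strain lacking the shuttle, and reduce or pulse the light until it develops normally, checking agar temperature. I should also confirm nuclear mKate2 accumulation and score P5.p to P7.p fates in animals staged as L4 by gonad morphology.

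As it stands, 70% versus 5% shows only that this illumination prevents or delays invagination in this strain. I could not conclude that nuclear LIN-1 blocks vulval development.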